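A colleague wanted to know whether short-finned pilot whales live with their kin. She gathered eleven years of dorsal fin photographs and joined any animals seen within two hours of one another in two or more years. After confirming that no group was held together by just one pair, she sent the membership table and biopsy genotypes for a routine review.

Rebuild the networks annually before accepting this table. Gradually merging groups acquire many permanent links, so they pass your single-pair check. Weight each pair by 2x/(a+b), with x days together and a and b days each was seen. Where a well-observed year's modularity exceeds roughly 0.3, follow those subsets through time. A lasting climb to almost constant company calls for two original units and a merger date, whereas fluctuation calls for one unit with labelled modules. That distinction rests on few cases, so report relatedness under both groupings.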